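# Inducing hibernation on a schedule

When an experiment needs hibernating animals by a set date, consider feeding as well as temperature and day length. In Syrian hamsters, cold and short days alone take about three months to bring on hibernation. With three weeks of cold and short days followed by stepped food restriction, almost all begin hibernating about ten days into restriction, regardless of sex. Assuming that the long wait is unavoidable could therefore rule out a feasible experiment.

## Why it happens

Food shortage probably triggers entry. It is a likely but not established reason for the two-month difference, since stock, body weight and housing may also contribute. Running restricted and fed animals side by side will settle this.

## What to do

Pilot the following schedule first, copying it whole before varying its parts. Failed arousal can be fatal, so decide beforehand when to warm and refeed an animal.

1. Keep hamsters at 5 °C with 8 hours of light daily for three weeks, and maintain these conditions afterwards.
2. Select animals weighing about 115–135 g when restriction begins. Those above 140 g often fail to hibernate normally.
3. Give 10 g of food on the first day, 5 g on the second and 3 g daily thereafter. Use chow or sunflower seeds, but don't assume that they are interchangeable, as seeds hold more energy.
4. Keep a randomly assigned, weight-matched group freely fed on the same food.
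5. Log core temperature every 90 minutes for three to four weeks from the start of restriction. Score entry separately from repeated cycles of torpor and spontaneous rewarming.

Earlier onset with restriction confirms the trigger. Equally early onset in both groups points to your animals or housing. No onset means that the schedule has not transferred.

Entry does not guarantee continued cycling. With short-day priming, rationing to 8–10 g daily and only one week of cold before restriction, hamsters enter hibernation, but about half of normal animals stop cycling, as do all melatonin-deficient ones. In normal animals, brief acclimation is one possible reason, and underfeeding is another. Keep the three weeks as a precaution, but still plan for failed arousals.

## Where it applies

The one-month onset holds for one outbred Syrian hamster stock. Don't assume that it carries over to other stocks, other species or lighter animals, or that 3 g daily sustains a whole hibernation season.

Keep normal feeding and wait when spontaneous onset is your subject or underfeeding would confound your measurements. Otherwise, pilot the restricted schedule, and adopt it if your animals both enter early and keep rewarming.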